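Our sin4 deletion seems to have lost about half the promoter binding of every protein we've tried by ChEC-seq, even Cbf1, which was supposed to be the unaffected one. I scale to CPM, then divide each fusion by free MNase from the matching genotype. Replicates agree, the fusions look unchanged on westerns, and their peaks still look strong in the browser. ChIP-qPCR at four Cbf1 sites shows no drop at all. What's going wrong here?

The likeliest culprit is your sin4 free MNase control. Every mutant ratio shares that denominator, so if it has twice the share of reads in promoters, every protein appears to lose half its binding, even after CPM scaling. Strong peaks and unchanged Cbf1 ChIP both fit that explanation.

You can check this with the data you have. Take CPM in fixed windows around Cbf1 sites and compare mutant with wild type, separately for the fusion and free MNase, without dividing. Do the same at promoters Cbf1 doesn't bind. Use the numbers or a shared browser axis, since autoscaling easily hides a twofold change.

If the fusion holds steady while free MNase rises at promoters, the control is responsible. Sin4 loss can raise expression from the promoter driving it and may also open chromatin. Blot free MNase itself in both backgrounds and compare fragment sizes.

If its level or signal differs, normalize within each library to transcription end sites, which are accessible, usually unbound and see the same enzyme dose and digestion. For each gene, sum the signal in the 500 bp upstream of the transcription start site (U) and the 500 bp centered on its end site (T), then compare log2(U/T) between genotypes across each protein's targets. Drop end windows with few reads or an overlapping peak. Score free MNase the same way and show it alongside, without dividing by it. It should be low and similar in both strains, with the wild-type fusions well above it and Cbf1 now unchanged.

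This ratio suits gene sets, isn't validated for single genes, and fails if a protein binds gene ends or the deletion selectively alters their accessibility. If the control shifts as much as a fusion, don't call that a binding change. If digestion differs too, run a time course, say 1, 2.5, 5, 10 and 20 minutes, and sequence points with matching digestion, or change the promoter to match expression.

If the fusion CPM itself falls while the control holds steady, extra background cutting is probably taking a larger share of the reads. Apply the same fragment size filter throughout, exclude rDNA and mitochondrial reads, and add a fixed amount of spike-in DNA per cell at the stop step next time. A spike-in won't fix mismatched digestion, though.

For individual sites, use free MNase to identify credible peaks in wild type, then compare raw fusion counts directly in DESeq2. Its default scaling finds site-specific changes but removes global ones, so confirm any broad loss by ChIP-qPCR for that protein. I wouldn't report the twofold drop as lost binding.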